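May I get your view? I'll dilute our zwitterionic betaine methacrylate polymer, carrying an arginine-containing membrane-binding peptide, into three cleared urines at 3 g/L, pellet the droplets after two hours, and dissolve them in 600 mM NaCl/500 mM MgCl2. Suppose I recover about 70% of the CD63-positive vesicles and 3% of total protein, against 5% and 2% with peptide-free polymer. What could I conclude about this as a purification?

Your droplets dissolve in salt, so I first wondered whether urine would prevent them forming. Its ionic strength is roughly 0.1–0.3 M, against about 2.1 M for your release solution. Unusually concentrated urine might lower the yield, but 70% recovery shows that enough droplets formed here. Saturation also looks unlikely, with 3 mg/mL polymer against at most some micrograms of vesicles per mL.

Vesicles could also pellet independently, trapped in uromodulin filaments, but your peptide-free control limits that route to about 5%.

Background protein matters more for purity. Urine holds roughly 50–100 µg/mL, so you would recover 1.5–3 µg per mL, of which 1–2 µg comes down even without peptide. The extra 0.5–1 µg could plausibly be largely vesicular, but much of the product's protein probably is not. That limits absolute purity without undermining the enrichment.

You could conclude that you have an effective, peptide-dependent, one-step purification in these three urines, with 70% yield, 97% protein removal and about 23-fold enrichment of CD63-positive vesicles per unit protein, against 2.5-fold without peptide. I would describe the product as strongly enriched. It still contains polymer and concentrated salt, which may need removing for downstream use.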